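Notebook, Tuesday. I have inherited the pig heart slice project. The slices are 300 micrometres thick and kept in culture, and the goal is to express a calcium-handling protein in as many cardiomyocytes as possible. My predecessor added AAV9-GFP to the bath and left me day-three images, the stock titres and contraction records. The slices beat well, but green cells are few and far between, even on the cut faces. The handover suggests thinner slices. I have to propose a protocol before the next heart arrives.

Would thinner slices help? If depth were the only obstacle, I would expect well-labelled faces and a dark middle. These faces were bathed in vector and are still mostly dark. That makes me question the capsid. AAV9 earned its cardiac reputation in living animals, and it often disappoints in a dish.

So my first job is a serotype comparison with AAV6 at the front. It is a promising choice for cultured heart tissue, though there is not much evidence and no capsid wins everywhere. I will run it alongside AAV2 and AAV9, all carrying one GFP cassette, plus slices with no virus. Neighbouring slices will be spread across the groups, and thickness stays as it is.

I need a cell number for dosing. Adult myocardium dissociates badly, so I will estimate it from sections and the volume of a spare slice, remembering that pig myocytes have several nuclei. Then mL of stock = cells × vector genomes per cell ÷ genomes per mL. I will start at 100,000 per cell, treating that as provisional for this tissue. A million cells would take 10 µL at 1 × 10^13 genomes per mL, added directly to the bath of an intact slice.

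At 72 hours I will image everything at fixed settings and check viability. These myocytes are too large for our ordinary cytometer, so I will count positive cells in cross-sections, using the no-virus slices to set the autofluorescence cutoff. Troponin T staining will identify myocytes. I will score faces and middle separately so that a bright surface cannot fool me.

The winner then gets the real gene, and I will look for the least vector that gives enough coverage without weakening contraction or increasing injury markers. I must measure the protein and its effect too, since GFP may overpromise. Thickness is worth revisiting only if the best capsid leaves the middle unlabelled.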